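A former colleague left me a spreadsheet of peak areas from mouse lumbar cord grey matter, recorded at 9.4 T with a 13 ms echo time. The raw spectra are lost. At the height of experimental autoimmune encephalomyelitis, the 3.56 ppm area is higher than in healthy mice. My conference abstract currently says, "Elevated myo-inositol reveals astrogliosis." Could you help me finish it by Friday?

Change that sentence to, "The 3.56 ppm signal increased, probably reflecting glycine, although myo-inositol may contribute." Your original wording follows brain convention, but in this tissue glycine seems to supply most of the peak, and areas cannot separate the two. Leave out astrogliosis unless you have independent evidence, such as stained sections. If you scan again, put both metabolites in a sequence-matched basis from the outset and fit through 4.2 ppm. Credit myo-inositol only if its other resonances, such as 4.06 ppm, grow too, and be prepared for it to prove unmeasurable.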